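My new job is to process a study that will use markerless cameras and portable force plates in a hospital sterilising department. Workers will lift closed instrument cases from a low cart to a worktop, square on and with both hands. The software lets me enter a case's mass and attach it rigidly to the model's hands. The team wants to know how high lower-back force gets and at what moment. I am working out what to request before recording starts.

Movement and mass alone do not tell me how much weight the hands carry while a case touches the cart. That is probably why mass-based loading goes wrong at pickup and placement, though omitted hand moments or grip forces may contribute.

The effect is known for paced, symmetric 15 kg lifts in the OpenSim lifting full-body model. Most peaks come out up to about a quarter too high and move towards the ends of handling, while mid-lift loads hold up and low-shelf pickup can too. Attaching the object rigidly is no improvement. Findings vary from lab to lab, and my cameras and model are different, so I have to check ours.

First, I will record body motion, case motion and ground reactions together, with six-axis load cells on the handles.

Second, I will express the measured forces, moments and application points in the room's coordinates and apply them as external loads. The software's case mass must then be switched off.

Third, I will identify pickup and placement from the case's height, remembering that it can start moving before the hands fully support it. I will cut each phase into quarters and keep early and late peaks apart.

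Fourth, I will run a few trials with the attached mass instead, plotting L5/S1 force and the vertical pelvis residual with surface contact marked. That residual is the artificial force needed to balance the model. If it tops 5% of peak net external force at a spinal peak, the peak is unverified and I will compare it with the instrumented version.

Fifth, I will report both maximum and root-mean-square residuals, since averaging hides spikes. A spike cannot size the spinal error, and a small residual does not vouch for hand moments or horizontal forces.

If the check fails and we cannot get sensors, excluding surface contact is worth trying first. It may discard real peaks, so I could not call the remainder the task maximum. Since the maximum is what the team wants, I am asking for instrumented handles.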